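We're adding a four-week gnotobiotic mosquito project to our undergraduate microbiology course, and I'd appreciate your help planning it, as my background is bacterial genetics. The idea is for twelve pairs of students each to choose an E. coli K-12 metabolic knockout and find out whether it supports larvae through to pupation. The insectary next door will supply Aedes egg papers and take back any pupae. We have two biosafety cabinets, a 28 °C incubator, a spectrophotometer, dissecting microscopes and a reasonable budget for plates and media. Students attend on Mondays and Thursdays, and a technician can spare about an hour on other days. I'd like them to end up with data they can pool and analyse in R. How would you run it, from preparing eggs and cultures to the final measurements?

I'd use Aedes aegypti in 24-well plates, one larva per well, with Keio knockouts and their parent, BW25113. Keep the inoculum low, because a heavy one can hide a mutant's defect, probably by feeding the larvae itself. The best dose is uncertain, so pilot the parent from 10³ CFU/mL upward and use the lowest giving reliable pupation. Pilot the ration too, since rich food can mask auxotrophies.

1. In week one, students choose and verify mutants and practise staging larvae. Prepare autoclaved, finely ground fish food.
2. On the second Monday, surface-sterilise eggs in the cabinets: five minutes in 70% ethanol, five in 1% hypochlorite, five in ethanol, then three sterile water rinses. Hatch in sterile water, using vacuum to speed things up. Have overnight cultures ready.
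3. Wash bacteria twice and dilute to about 10³ CFU/mL, or your piloted dose, in 2 mL of sterile water per well, with the piloted food ration. Each pair sets up 24 mutant, 12 parent and 12 axenic wells, split across two plates. Add a third plate with both strains at 10⁸ CFU/mL to test rescue. Book cabinet slots and plate the inocula.
4. Incubate at 28 °C in humid boxes for 14 days. Students record stage and survival, feed, and plate water and a few washed larvae from spare wells for counts and contamination. The technician records and removes pupae daily, including weekends, because adults emerge in about two days.
5. In week four, pool one row per larva, recording pair, plate, strain, dose, outcome and day. Plot cumulative pupation and fit a binomial mixed model with plate as a random effect.

Axenic larvae should remain first instars. Keep the bacterial counts, since they separate poor growth or colonisation from a missing nutrient. Mutants that can't multiply in the water need higher doses.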